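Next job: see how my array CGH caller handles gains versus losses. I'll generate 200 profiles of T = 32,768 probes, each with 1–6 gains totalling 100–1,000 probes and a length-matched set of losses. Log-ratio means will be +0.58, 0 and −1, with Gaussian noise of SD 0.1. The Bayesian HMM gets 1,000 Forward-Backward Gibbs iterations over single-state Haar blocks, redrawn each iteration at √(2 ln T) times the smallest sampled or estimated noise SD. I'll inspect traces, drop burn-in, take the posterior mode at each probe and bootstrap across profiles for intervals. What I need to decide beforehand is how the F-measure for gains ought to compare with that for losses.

The detail to check is where the block threshold sits relative to the two step sizes, because probes in one block must share a state. Here √(2 ln T) is about 4.56, so the threshold is about 0.46. Could compression swallow gains while sparing losses?

Whole segments are safe. They will typically span tens to hundreds of probes, and Haar coefficients grow with the square root of their support. A gain edge centred in just four probes already gives 0.58, and in eight gives 0.82. Only an aberration of a probe or two is at much risk of disappearing, and it would contribute little to a per-probe score.

That leaves the edges. A step that splits a finest-level pair gives 0.58/√2 ≈ 0.41 for a gain and 0.71 for a loss, with noise SD 0.1. The gain coefficient clears the threshold roughly a third of the time, and the loss coefficient over 99% of the time. Half of all edges split a pair, so about a third of gain edges will misplace one probe, or roughly 0.7 probes per gain. Redrawing blocks won't remove this, since the threshold barely moves once the variance settles.

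With F = 2TP/(2TP + FP + FN), a middling profile with three or four gains covering 550 probes has two or three errors, giving F of roughly 0.998. Even six gains totalling 100 probes give about 0.98. Telling the states apart adds almost no error, since gains lie 5.8 SD from normal and losses 10 SD, before any pooling of neighbours.

I should expect both F-measures to be close to 1 and practically equal, with gains lower by a few thousandths on average. The bootstrap over 200 profiles may resolve that gap, but it amounts to an occasional boundary probe. I'll run the simulation as planned.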